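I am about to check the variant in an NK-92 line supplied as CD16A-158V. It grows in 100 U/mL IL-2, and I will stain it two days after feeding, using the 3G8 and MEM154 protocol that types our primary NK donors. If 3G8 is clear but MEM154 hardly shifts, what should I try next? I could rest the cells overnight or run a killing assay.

Your idea of a proper shift comes from a different kind of cell. When a scale is set for responsive material, less responsive material can register nothing at all. Touch filaments chosen for a rat's paw are often too gentle to make a feeding rat withdraw its chin, although stiffer ones show that it feels them.

Your donors set the scale here, and transfectants stain roughly 10- to 100-fold less for CD16. You could easily reject a good V line as F.

MEM154 can be faint on 3G8-positive V transfectants, probably because there is too little receptor, even when it sorts donors correctly. Neither of your follow-ups would settle the variant. Overnight IL-2 withdrawal does not reliably lift MEM154, and the variants kill CD20-positive targets similarly at saturating antibody. Go straight to sequencing cDNA over residues 48 and 158, with parental cells and a control without reverse transcriptase. If it reads V, accept the line despite the faint stain.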